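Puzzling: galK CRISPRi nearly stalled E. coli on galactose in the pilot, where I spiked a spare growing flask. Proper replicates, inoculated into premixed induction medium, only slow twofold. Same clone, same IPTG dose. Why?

My best bet is induction timing. When the target is needed to use the sole carbon source, inducing at inoculation can slow growth less than inducing in early exponential phase, possibly because weakly repressed cells get ahead during lag. That isn't established for galK, so also consider these causes:

1. The precultures differed. CRISPRi only stops new GalK synthesis. If the pilot was still adapting to galactose, it had little GalK, whereas an adapted inoculum needs several doublings to dilute its supply. Standardise the preculture. If timing makes no difference, try pre-inducing for five or six generations in glycerol.
2. The pilot stalled partly for another reason. A spare flask may already have been running out of galactose or oxygen, so twofold could be the true effect. Check its OD at the stall against your usual plateau.
3. The premix delivered less active IPTG, through a different stock, a dilution error or addition before autoclaving. Add fresh IPTG on the day.
4. Escape mutants took over during the longer outgrowth. Suspect this if growth accelerates late or replicates diverge, and retest endpoint colonies.

To separate these, split one uninduced exponential preculture into old premix, freshly made induction medium, and medium that you spike in early exponential growth, keeping an unspiked partner. Spike with at least three doublings left so existing GalK can dilute, and compare minimum growth rates from short windows of ln(OD) against time.

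If only the old premix underperforms, blame the medium. If the spiked flask and its partner both stall at the same OD, the pilot was misleading. If only the spiked flask stalls, induction timing matters, so run your replicates that way.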